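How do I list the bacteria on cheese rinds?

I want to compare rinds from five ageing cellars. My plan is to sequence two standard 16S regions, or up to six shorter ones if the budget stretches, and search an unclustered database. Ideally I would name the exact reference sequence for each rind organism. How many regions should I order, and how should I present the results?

Count how many database entries each design can single out before you order primers. Run in silico PCR, allowing at most two mismatches per primer, and keep only the bases your reads would cover. Group entries identical across all regions and count those left alone, adding one region at a time. Look especially at the genera you expect on rinds.

Covering more of the gene helps a lot, but it does not deliver exact names throughout. In unclustered May 2013 Greengenes, six regions spanning about 80% of the gene uniquely identify only about 40% of entries. Your panel and database need their own figure. Two standard regions give a smaller average gain than six short ones, and for individual species can resolve worse than the better region alone. Each addition also costs a PCR and splits your reads.

Order the smallest panel that your count shows separates the rind organisms you care about. Fit its regions jointly, and present groups with their effective number of candidates, calculated as the exponential of Shannon entropy.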